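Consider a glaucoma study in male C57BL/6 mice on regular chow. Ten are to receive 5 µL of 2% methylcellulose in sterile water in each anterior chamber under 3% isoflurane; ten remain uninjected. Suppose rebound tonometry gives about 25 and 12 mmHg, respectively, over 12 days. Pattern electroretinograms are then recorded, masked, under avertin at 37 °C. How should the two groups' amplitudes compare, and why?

The pattern electroretinogram depends mainly on retinal ganglion cells, because reversing the pattern at constant mean luminance largely cancels the linear responses of the outer retina. Methylcellulose obstructs aqueous outflow, and doubling the pressure for 12 days should stress ganglion cell axons at the optic nerve head enough to weaken that signal, even before many cells die.

I did consider whether general retinal injury could give the same result, since ganglion cells need input from photoreceptors and bipolar cells. That would require something approaching ischaemia, at pressures far above yours. With a mean arterial pressure of roughly 90 to 100 mmHg, an eye at 25 mmHg remains well perfused, and methylcellulose is a fairly inert polymer placed well away from the retina. Outer retinal damage is unlikely to explain much.

The other risk is optical, since a cloudy cornea or injured lens reduces pattern contrast, and 5 µL is a large injection for a mouse. However, the gel is transparent, its refractive index is close to that of aqueous humour, and its initial hypotonicity will have dissipated long before recording. Haze sufficient to cause a large amplitude loss should be visible when you inspect the eyes.

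I would expect clearly smaller amplitudes in the injected mice, by a third to a half as a rough estimate, with anaesthesia and temperature affecting both groups alike. In eyes with clear media, the likeliest cause is pressure-induced ganglion cell dysfunction, although amplitude alone will not tell you how many cells have died.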